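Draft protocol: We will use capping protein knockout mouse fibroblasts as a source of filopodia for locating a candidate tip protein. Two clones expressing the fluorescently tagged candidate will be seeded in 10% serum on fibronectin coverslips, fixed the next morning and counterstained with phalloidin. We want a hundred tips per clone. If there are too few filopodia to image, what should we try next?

Comments: The draft counts on a mutation to supply a structure, while leaving the cells in one setting that also governs that structure. Releasing a brake on growth may achieve little when the surroundings push back.

Here, losing capping protein frees actin filaments to elongate, but firm attachment opposes protrusion, probably by tightening the membrane. A poor yield could lead you to discard perfectly useful clones.

Fibronectin can mask filopodia in these knockouts. They fill with stress fibers and focal adhesions on it, yet make numerous filopodia where they stick poorly, so change the surface first.

1. Prepare bare glass and poly-L-lysine coverslips alongside fibronectin. Try 0.01% poly-L-lysine for 30 minutes, followed by water rinses.
2. Seed both clones and parental cells sparsely on all three, in equal serum.
3. Pilot 3, 6 and 18 hours, taking the earliest time when all lines have attached and parental spreading is stable.
4. Film some cells to confirm that the projections grow outward, since a withdrawing edge leaves similar-looking retraction fibers.
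5. Fix gently in prewarmed 4% paraformaldehyde for 20 minutes, and collect confocal stacks from the surface giving the most true filopodia.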